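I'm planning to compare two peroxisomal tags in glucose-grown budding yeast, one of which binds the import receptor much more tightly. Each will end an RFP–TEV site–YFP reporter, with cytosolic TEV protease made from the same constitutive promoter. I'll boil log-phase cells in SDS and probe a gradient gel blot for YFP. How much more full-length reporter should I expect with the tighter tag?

Best answer: Ask whether reaching the destination really ends exposure to the enzyme. A transport route that accepts assembled proteins can deliver an attacker along with its target. Material that won the race is then destroyed anyway, and winners resemble losers.

Peroxisomal import is such a route, and TEV probably gets in while holding the reporter, although that entry is inferred. You may therefore see little or no extra full-length protein, even if the tighter tag delivers ten times as much before cleavage. You would wrongly decide that affinity hardly matters.

The information survives in the position of the RFP, since a cut made after import leaves it trapped in the organelle. Take unsaturated confocal images of live cells, outline the peroxisomes in the YFP channel, and calculate B, the background-subtracted ratio of peroxisomal to cytosolic RFP brightness. Brightness reflects concentration, so convert it to an imported fraction with f = Bv/(Bv + 1 − v). Peroxisomes occupy a share v of roughly 0.0085 of the cell, making B = 10 only about 8% imported. At matched protease levels, the faster tag has the higher f.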